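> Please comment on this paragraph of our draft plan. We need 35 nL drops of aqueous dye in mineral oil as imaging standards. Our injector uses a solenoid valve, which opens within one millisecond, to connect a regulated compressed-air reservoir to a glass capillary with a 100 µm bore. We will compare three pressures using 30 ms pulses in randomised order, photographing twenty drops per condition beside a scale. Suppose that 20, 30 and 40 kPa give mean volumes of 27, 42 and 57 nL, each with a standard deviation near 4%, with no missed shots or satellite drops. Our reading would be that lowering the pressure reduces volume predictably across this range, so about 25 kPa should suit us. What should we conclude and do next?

Your reading depends on the pulse driving a steady viscous flow, so that volume is proportional to the pressure left after overcoming the meniscus. That could fail if the pulse were too brief for flow to settle, if surface tension took much of the pressure, or if the liquid broke up erratically.

Timing looks comfortable. The valve opens within a thirtieth of the pulse, and water in a 100 µm bore settles into steady flow in roughly a millisecond or less. The air space behind the liquid could take longer to fill, but you are keeping the duration and plumbing fixed, so any such lag is already included in your calibration.

Surface tension would matter greatly with a very fine injection needle, where a modest pressure reduction can stop delivery altogether. Taking a typical water and oil tension of 50 mN/m, however, your bore gives an opposing pressure of only about 2 kPa. Your volumes rise by 15 nL for each 10 kPa, and that line extrapolates to zero volume at 2 kPa. The agreement is reassuring, and your lowest setting is ten times that threshold.

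Erratic detachment should show up as missed shots, satellites or wide scatter, and you have none of these. If drop size were set mainly by detachment from the tip, I would also not expect such a straight dependence on pressure. Randomising the order makes drift an unlikely source of the trend.

That leaves the photographs, since flattened drops would exaggerate volume. A 35 nL drop is about 0.41 mm across, and at that size surface tension overwhelms gravity in oil. Spreading on a wettable surface is a different matter, but nothing you describe suggests it.

I am confident that your reading is sound for this capillary, these liquids and 30 ms pulses. The target lies between measured settings, and the line predicts 34.5 nL at 25 kPa, a shortfall well within the scatter of about 1.4 nL between drops. Keep the paragraph, set about 25 kPa and make your standards.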